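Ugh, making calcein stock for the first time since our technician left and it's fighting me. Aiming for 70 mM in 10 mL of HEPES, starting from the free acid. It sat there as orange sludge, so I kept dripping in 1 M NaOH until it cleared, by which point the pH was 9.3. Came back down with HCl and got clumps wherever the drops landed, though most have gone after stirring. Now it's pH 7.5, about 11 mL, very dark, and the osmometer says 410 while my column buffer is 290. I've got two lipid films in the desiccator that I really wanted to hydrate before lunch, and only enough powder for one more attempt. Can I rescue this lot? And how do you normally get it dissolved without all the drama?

Yes, you can rescue it before lunch. The overshoot and HCl just added salt, a brief visit to pH 9.3 won't have hurt the calcein, and very dark is normal.

Dilute it with water, since buffer would barely help the osmolarity. Going from 410 to 290 takes your 11 mL to about 15.5 mL, so add 4 mL, stir for 10 to 15 minutes to dissolve the last clumps, and check the pH and osmolarity. Then add water in small portions until you're within about 10 of your column buffer, and pass it through a 0.22 µm filter. You'll have roughly 45 mM calcein, which still self-quenches well enough for leakage assays. Go ahead and hydrate your films, and save the powder.

After the column, check that Triton gives a strong jump in fluorescence, ideally fivefold or more. If you need to stay close to your old dye concentration, you could instead keep the stock as it is, about 64 mM, and add roughly 65 mM NaCl to your column and assay buffers. I'd dilute, because extra salt can change peptide binding. Just don't use 410 inside against 290 outside, as the stressed vesicles may leak more readily.

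The trick next time is to calculate the base beforehand, because the free acid needs roughly 3.5 to 4 equivalents and dissolves slowly. For 10 mL at 70 mM, stir 436 mg into about 6 mL of water containing your HEPES but no NaCl, and add 2.1 mL of 1 M NaOH straight away. Give it 20 to 30 minutes under foil, with a little bath sonication for lumps. Then add NaOH in 20 to 50 µL portions, waiting for the pH to settle each time, until it's clear at 7.4. Make up to volume, check the osmolarity, filter, and store dark at 4°C. Shining a torch through the bottom makes leftover solid easier to spot.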